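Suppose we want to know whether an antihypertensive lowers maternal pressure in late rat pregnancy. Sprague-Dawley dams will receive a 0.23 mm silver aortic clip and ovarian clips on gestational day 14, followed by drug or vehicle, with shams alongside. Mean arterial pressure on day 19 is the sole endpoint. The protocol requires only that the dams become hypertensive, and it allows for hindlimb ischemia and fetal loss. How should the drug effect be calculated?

Start from what produces each reading. Let S be the mean pressure of shams, H the rise caused by surgery, and D the fall caused by the drug. Clipped dams on vehicle average S + H, and clipped dams on drug average S + H − D. Subtracting the second mean from the first gives D. Subtracting the sham mean from the vehicle mean gives H.

A 0.23 mm clip cuts downstream aortic flow by about 85% at placement. That misleads anyone who assumes the 35–40% associated with this model, and it is a problem for experiments that need the hindquarters spared.

Here, however, no flow percentage enters either subtraction, and the protocol accepts ischemic hindlimbs and fetal loss. It needs only a positive H. The customary clip supplies that, whatever explains the early fall in flow, whereas a wider one might not.

Keep the 0.23 mm clip, randomize the dams to treatment, and describe the initial restriction as severe. Report the vehicle mean minus the drug mean, with its confidence interval.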